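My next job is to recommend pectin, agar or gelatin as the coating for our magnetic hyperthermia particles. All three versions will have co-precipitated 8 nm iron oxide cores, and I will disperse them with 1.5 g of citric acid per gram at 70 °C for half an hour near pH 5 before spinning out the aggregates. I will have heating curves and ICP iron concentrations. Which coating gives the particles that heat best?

I can't rank these on ICP iron. This preparation often leaves about half the iron nonmagnetic, and with gelatin alone it is nearly all. Dividing by total iron would undersell the particles and make differences in magnetic content look like differences in quality.

Why does it happen? Probably the acid etches the cores into dissolved complexes and ultrasmall remnants, though the spin may also contribute by removing poorly dispersed magnetic particles. My choice doesn't hang on the explanation, since either way I need to measure the finished fluids.

For each, I'll record the moment of a known volume frozen at 250 K, up to 5.5 T, remove water's diamagnetism, and extend the straight high-field portion back to zero field. That intercept, m₀, gives the magnetic oxide concentration c = m₀/(σ × aliquot volume). I'll assume a core magnetization σ of 50 A·m²/kg and say so, because the specific loss power scales with it. Comparing 0.7c with ICP iron is my cross-check.

I'll rank the coatings on power/(c × heated volume) and list each one's magnetic share of iron separately.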